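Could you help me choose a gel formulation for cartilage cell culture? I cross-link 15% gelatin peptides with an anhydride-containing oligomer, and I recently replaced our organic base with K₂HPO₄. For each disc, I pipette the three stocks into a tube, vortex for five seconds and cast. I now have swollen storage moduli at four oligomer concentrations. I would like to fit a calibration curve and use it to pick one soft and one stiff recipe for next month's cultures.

The modulus of a phosphate-based gel reflects its mixing order as well as its oligomer content. Concentrated K₂HPO₄ forms a precipitate on meeting the peptide, and if oligomer is already there, cross-linking starts in an uneven mixture. Your curve would probably understate what each recipe can achieve, so recast before fitting.

1. For each disc, combine 160 µL of 37.5% (w/v) peptide with 40 µL of 0.87 M K₂HPO₄.
2. Mix thoroughly for at least 30 s, and keep going until all the precipitate has redissolved. This step matters most.
3. Add 200 µL of oligomer in DMF at twice the desired final concentration, vortex for 5 s and cast promptly. Saving the phosphate for last would leave the precipitate dissolving during the reaction.
4. Cure, wash and compare swollen modulus, water content and salt-corrected dry mass with organic-base controls.

Evidence for the mixing effect is limited to one formulation, so include controls at both ends of your range. Then fit the new moduli alone and choose your two recipes.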